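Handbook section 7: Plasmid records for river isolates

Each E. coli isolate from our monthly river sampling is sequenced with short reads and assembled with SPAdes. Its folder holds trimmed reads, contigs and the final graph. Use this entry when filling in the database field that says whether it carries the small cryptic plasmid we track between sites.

1. Treat an empty assembly search as provisional. SPAdes can drop a fully sequenced plasmid from contigs and graph alike.
2. Map every such isolate's reads to the plasmid and its assembly combined. The reads retain what assembly discarded, and combining references exposes shared sequence.
3. Enter "present" for nearly end-to-end coverage at a plasmid-to-chromosome depth ratio typical of known carriers. Isolated patches may just be mobile elements.
4. Enter "not detected in the reads" only when adequate sequencing shows no plasmid-specific coverage. This wording allows for loss before sequencing.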